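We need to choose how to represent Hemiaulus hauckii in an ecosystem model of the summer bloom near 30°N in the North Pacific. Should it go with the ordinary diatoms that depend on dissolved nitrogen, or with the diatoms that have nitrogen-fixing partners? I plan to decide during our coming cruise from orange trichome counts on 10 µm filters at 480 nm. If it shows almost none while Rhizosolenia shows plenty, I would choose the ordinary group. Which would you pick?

Sorting hosts by orange trichome counts can put this species in the wrong group. Its symbiont can fluoresce red and be invisible on filters even when nearly all hosts are occupied, and orange Richelia in Rhizosolenia does not rule that out.

Before choosing, gently crush about 30–50 live cells from several chains on glass. Disperse their contents and look for trichomes with heterocysts of any colour, using transmitted light and red-passing fluorescence optics. If most contain them, choose the symbiotic group. If none do, use the ordinary group and report how many you scored.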